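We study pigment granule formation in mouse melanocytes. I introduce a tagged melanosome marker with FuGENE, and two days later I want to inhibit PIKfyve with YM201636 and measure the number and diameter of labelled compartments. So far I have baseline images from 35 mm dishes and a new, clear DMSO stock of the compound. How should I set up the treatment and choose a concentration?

Wash the melanocytes at least three times with complete medium before they receive any YM201636. This compound has been seen to come out of solution readily in the presence of transfection reagents. Going straight from old medium to drug medium leaves a film of residue, which could lower the dissolved concentration by a different amount in each dish. Your clear stock says nothing about what happens on the cells, and a two-day gap has not been shown to protect you.

1. Include a transfected vehicle dish, a mock-transfected dish and an untransfected dish alongside your experimental cultures.
2. Warm 8 mL or more of complete medium for each.
3. Make the drug and vehicle dilutions in clean tubes, using medium that has had no contact with FuGENE.
4. Remove the culture medium. Gently pipette in about 2 mL of drug-free complete medium, rock the dish, and draw it off.
5. Continue until every dish, controls included, has had three washes or more. Never leave the cells dry.
6. Add the treatments, giving the mock and untransfected dishes the same drug mixture. Start the timer and return everything to the incubator.
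7. Inspect for crystals or new specks now and again before imaging, with the transfected vehicle dish as your reference.

Choose concentration and duration by titrating in washed melanocytes. For orientation, four hours at 100 nM causes mild vacuolation in HeLa cells, while 4 µM is a strong treatment. A culture could therefore lose much of its dose and still form vacuoles.

If you see precipitate, or the mock dish responds less than the untransfected one, increase the washing before the concentration. The advice comes from a bench observation, and neither the amount lost nor the full range of reagents involved is known. Apilimod, starting at about 30 to 100 nM for four hours, can help confirm any change in the compartments.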